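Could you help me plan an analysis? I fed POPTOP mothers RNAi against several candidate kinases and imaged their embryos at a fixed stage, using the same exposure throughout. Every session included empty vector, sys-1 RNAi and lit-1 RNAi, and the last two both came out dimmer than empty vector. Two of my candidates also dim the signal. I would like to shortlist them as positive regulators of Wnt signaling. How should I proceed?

Your lit-1 control dims the reporter in these embryos, which is the direction expected when an activator is lost. The difficulty with POPTOP arises in the L4 uterus and spermatheca, where it can rise with nuclear POP-1 and losing LIT-1 brightens it. There, direction alone cannot separate activators from inhibitors. Your material shows no such reversal, so go ahead with the ordinary reading.

1. Confirm that the embryos you compare have reached the same developmental stage. Exclude dead or arrested ones, which may be dim for unrelated reasons.
2. Hide the treatment labels and outline the same region in each embryo. Measure its mean intensity, check that it is not saturated, and subtract the background.
3. Divide each value by the mean background-subtracted intensity of that session's empty-vector embryos. A ratio below 1 means less reporter output.
4. Set your cutoff from the variation among control plates before looking at the candidates. Maternal lit-1 RNAi only partly dims embryos, so a real hit need not abolish the signal.
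5. Repeat the feeding on separate days, treating each independent feeding as a replicate. Embryos from one plate share the same RNAi exposure.
6. Keep the sys-1 and lit-1 plates in every repeat. Results with this reporter are mixed across labs, and these plates let you verify its direction each time.
7. Confirm each candidate with a nonoverlapping RNAi fragment or a mutant. Check an unrelated reporter too, to rule out a general fall in transgene expression.
8. Shortlist the kinases whose loss reproducibly and specifically dims POPTOP as candidate positive regulators in the embryo.

If you later move to another stage or tissue, repeat the lit-1 comparison there before carrying this interpretation over.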